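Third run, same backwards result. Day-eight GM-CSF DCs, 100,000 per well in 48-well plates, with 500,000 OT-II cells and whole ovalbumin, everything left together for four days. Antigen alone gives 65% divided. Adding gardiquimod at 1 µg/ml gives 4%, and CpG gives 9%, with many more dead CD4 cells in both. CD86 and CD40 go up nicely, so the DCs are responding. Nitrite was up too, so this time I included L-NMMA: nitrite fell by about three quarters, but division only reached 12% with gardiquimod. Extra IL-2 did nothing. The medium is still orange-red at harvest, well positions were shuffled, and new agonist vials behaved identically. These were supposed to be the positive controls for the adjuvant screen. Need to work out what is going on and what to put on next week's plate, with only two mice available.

My best bet is suppression by too many TLR-activated macrophages and DCs. They make prostaglandin E2 (PGE2) as well as nitric oxide. Both arrest and kill T cells, so L-NMMA alone rescues little.

Use one mouse for marrow and one OT-II, in 96-well round bottoms with 50,000 T cells. Compare 2,500, 10,000 and 25,000 DCs, with ovalbumin and agonist either left in or pulsed overnight and washed off. Run triplicates with matched antigen-only controls.

At 10,000 DCs with agonist left in, test solvent, L-NMMA (your dose) or 1400W (50 µM), indomethacin (10 µM), and both blocks together from setup. Include antigen alone in each arm, since inhibitors raise that baseline. Add anti-IFNAR1 (10 µg/ml) and OVA 323-339 wells, though peptide rescue may reflect stronger stimulation rather than faulty processing. Read division, live counts, nitrite and PGE2 on day four.

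Screen with the simplest inhibitor-free condition where agonist beats antigen alone, since rescued rankings may not hold in mice. Failing that, switch to Flt3L DCs, so freeze spare marrow.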